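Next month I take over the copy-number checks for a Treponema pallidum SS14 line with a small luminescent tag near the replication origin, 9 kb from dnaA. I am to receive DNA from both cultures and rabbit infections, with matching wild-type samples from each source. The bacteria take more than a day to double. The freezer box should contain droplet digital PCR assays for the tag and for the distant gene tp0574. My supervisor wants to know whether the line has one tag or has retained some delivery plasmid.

My first thought is that such slow growth should make any single-copy reference safe. It doesn't. In SS14, one insert at this site reads about a third to two-thirds too high against tp0574, both in culture and in rabbits. Agreement between my two sources could therefore convince me of a plasmid that doesn't exist.

I'll order a dnaA assay, because that neighbor removes most of the surplus, after checking that the plasmid and its homology arms lack the gene. I also need an assay for the native insertion site and a restriction enzyme that splits tandem copies without touching my targets.

Each assay gives λ = −ln(negative droplets/total droplets), and my answer is λ_tag/λ_dnaA at equal input. A single copy can still be off by about a fifth, so I'll set a range for each source from the site-to-dnaA ratio in its wild-type replicates. Repeated readings above that range will start a search for extra copies. Whatever the number, I'll test directly for plasmid backbone and sequence across the locus before answering my supervisor.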